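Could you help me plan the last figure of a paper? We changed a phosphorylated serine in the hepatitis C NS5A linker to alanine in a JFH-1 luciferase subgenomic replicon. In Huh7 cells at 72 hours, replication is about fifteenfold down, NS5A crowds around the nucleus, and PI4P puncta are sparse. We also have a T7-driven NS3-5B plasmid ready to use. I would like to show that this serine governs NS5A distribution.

Build the figure around other mutants that are also about fifteenfold down. They will tell you whether any struggling replicon looks like yours. Your plasmid cannot settle that alone, because some NS5A mutants cluster under T7 expression while appearing normal during replication.

1. Keep the JFH-1 replicon and choose preferably two controls in a functionally separate region, such as domain II. Other linker mutants help, but may disturb the same process.

2. Establish that they really match at 72 hours. Calculate (mutant luciferase at 72 hours / mutant at 4 hours) / (wild type at 72 hours / wild type at 4 hours), and blot for a comparable drop in NS5A. The interpretation depends on this step.

3. Fix wild type, your mutant, its phosphomimetic, both controls and a polymerase-dead background sample together. Stain NS5A with PI4P, and with NS3 on parallel coverslips.

4. Select positive cells at random. Record the shortest distance from every punctum to the nuclear outline, and count puncta as a separate measure. Compare per-cell summaries across independent electroporations.

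5. Interpret position and number separately. Dispersed NS5A in the controls means that weak replication alone does not explain your clustering. Clustered controls leave specificity unproven. Sparse PI4P is weaker evidence, since its abundance can fall even when distribution stays normal.

6. Test for confluence effects, as cells with impaired replicons can grow faster. Put SNAP in domain III of wild type and CLIP in that of the mutant, confirm unchanged replication, electroporate separately and plate together.

Then use the plasmid, with its own wild-type control. Persistent clustering shows that the defect does not require replication. A normal pattern means only that no difference was detectable in that expression system.

Findings vary between laboratories, so confirm that the pattern repeats with both controls in your cells. Avoid claiming that clustering causes the replication defect, which this design cannot establish.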